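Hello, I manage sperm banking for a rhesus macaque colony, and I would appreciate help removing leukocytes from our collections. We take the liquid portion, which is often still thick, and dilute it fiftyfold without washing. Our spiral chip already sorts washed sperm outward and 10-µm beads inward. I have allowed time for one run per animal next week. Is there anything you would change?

Allow time for four passes, reloading only the outer output at your established flow rate. Thick semen, even diluted, can initially divert most leukocyte-sized particles outward while sperm behave perfectly. The first couple of passes mostly condition the sample, possibly by clearing gel, and subsequent ones clean it.

Count and image spiked beads every round, watching for their return inward. Prewash or dilute further if that never happens. Load over sixteen times your dead volume. This is an extrapolation to macaques, so count real leukocytes before banking anything.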